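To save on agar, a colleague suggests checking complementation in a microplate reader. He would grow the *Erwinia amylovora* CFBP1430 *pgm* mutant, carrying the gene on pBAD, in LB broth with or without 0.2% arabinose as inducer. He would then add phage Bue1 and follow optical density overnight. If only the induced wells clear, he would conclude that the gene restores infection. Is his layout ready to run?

It needs empty-vector wells. On LB plates, 0.2% arabinose alone restores Bue1 infection of this mutant. Whether that carries over to broth is unsettled, but if it does, his wells could clear without any help from *pgm*. He should run the empty-vector mutant with and without the same arabinose in the reader itself, alongside phage-free wells. If it resists while the complemented strain lyses, he can credit the gene. If it also lyses, he should credit only additional killing, and if there is none, try a native promoter first.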